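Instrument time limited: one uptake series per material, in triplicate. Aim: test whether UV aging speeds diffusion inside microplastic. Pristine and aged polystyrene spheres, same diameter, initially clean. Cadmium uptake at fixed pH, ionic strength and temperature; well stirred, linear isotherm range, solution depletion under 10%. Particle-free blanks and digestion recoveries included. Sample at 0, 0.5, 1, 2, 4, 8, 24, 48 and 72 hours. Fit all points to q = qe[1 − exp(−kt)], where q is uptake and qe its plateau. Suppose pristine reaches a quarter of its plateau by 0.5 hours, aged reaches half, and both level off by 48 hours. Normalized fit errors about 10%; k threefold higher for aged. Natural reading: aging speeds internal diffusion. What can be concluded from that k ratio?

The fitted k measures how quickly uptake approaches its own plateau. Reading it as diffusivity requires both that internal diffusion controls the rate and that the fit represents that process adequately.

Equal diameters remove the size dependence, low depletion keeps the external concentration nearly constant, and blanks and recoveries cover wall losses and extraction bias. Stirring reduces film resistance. The remaining issue is whether one exponential starting at zero can represent both the first half hour and the later approach to the plateau. Initially clean spheres take up solute fastest while the internal gradient is steep, and surface binding may add to that burst. The equation can accommodate a burst only by raising k, and a 10% error can hide the systematic misfit.

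This bias need not cancel in a ratio. Suppose pristine spheres fill 20% of their capacity almost immediately and the rest at 0.13 per hour, while aged spheres fill 48% immediately and the rest at 0.08 per hour. They reach a quarter and a half at 0.5 hours, and both are at about 99% or more by 48 hours. The description is reproduced although the aged material has the slower late rate. This illustration cannot establish the true ordering, but it shows that the difference could vanish or reverse.

The existing data should be refitted to q = qe − (qe − q0)exp(−kt), with q0 free and the zero-time point omitted, since including it pulls the intercept back down. Early residuals should then be inspected for remaining curvature. The original threefold ratio establishes neither a higher underlying rate constant nor faster internal diffusion.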